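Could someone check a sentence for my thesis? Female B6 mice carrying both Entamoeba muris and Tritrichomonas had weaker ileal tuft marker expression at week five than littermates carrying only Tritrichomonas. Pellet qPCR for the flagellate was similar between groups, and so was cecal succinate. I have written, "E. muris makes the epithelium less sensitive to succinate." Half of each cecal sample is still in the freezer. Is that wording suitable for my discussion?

It claims more than you have shown, because your mice may simply house fewer Tritrichomonas. Pellets can give an unchanged signal when the cecal population has dropped, and tuft transcripts follow the cecal population. Your succinate result does not close that gap, since cecal succinate follows burden only loosely and can stay elevated when the response fades.

Thaw the remaining material and extract about 150 mg per mouse, with bead-beating on either side of five minutes at 95°C. Quantify Tritrichomonas rDNA against an amplicon dilution series. Don't switch to ileal contents, where this assay is unreliable. Then regress tuft expression on cecal copies and group. If the co-infected mice sit lower along the same line, write, "The weaker response was associated with lower cecal burden." If they sit below the others at similar burdens, an extra mechanism deserves testing.

Until then, say that expression was lower despite similar shedding, and name reduced cecal burden as the leading untested explanation. Support for this relationship is narrow and correlational, so show your own scatterplot.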